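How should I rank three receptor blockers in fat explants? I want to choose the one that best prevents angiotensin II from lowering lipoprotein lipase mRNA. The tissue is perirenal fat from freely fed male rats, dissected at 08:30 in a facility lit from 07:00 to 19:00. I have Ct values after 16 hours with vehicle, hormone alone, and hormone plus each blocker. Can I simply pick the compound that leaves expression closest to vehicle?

That ranking could credit a useless compound with complete protection, because there may have been no suppression to block. Even fed rats yield unresponsive fat at lights-on and mid-dark, probably because the signaling enzyme phospholipase C β4 is scarce then. Fat taken six or twelve hours after lights-on responds. Your ninety-minute point is untested, and the timing evidence is limited, so first check that hormone alone clearly lowered expression. If it did not, repeat with fed donors at 13:00, confirm suppression, and only then rank the blockers by how much they prevent.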